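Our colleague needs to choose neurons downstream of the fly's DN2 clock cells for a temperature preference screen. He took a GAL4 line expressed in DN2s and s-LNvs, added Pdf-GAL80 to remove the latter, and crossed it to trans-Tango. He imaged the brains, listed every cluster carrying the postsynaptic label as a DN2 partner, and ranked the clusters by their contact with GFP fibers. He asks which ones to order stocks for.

The ranking cannot guide an order until he establishes which cells supplied the presynaptic signal. GAL80 can fail across a group that expresses its promoter's gene, so PDF expression does not prove the s-LNvs were silenced. If they remain active, their partners are on his list too. Proximity cannot settle this, since s-LNv fibers end near the DN2 somata.

There is no general failure rate to lean on. He should stain this exact genotype for PER and PDF and identify every GFP-positive soma in each brain, retaining s-LNvs as candidates until he sees them unlabeled.

If they persist, he should first mark their PDF-positive tract from the accessory medulla. Remaining branches are provisionally DN2, while inseparable overlaps and the partners beside them stay unassigned.

He should then confirm the arbor and repeat trans-Tango with independent, narrower drivers. Those need inspection as well: Clk9M-GAL4 with Pdf-GAL80 usually labels just one DN2 and sometimes includes DN1as. The partners that recur across checked drivers are the ones to order stocks for first.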